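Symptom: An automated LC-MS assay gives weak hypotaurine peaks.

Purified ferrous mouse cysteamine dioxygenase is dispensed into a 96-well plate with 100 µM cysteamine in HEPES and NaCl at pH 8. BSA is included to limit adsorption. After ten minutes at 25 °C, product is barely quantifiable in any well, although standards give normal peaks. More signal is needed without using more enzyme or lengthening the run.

Likely cause: The medium is limiting turnover, which retuning the spectrometer cannot fix. BSA inhibits this enzyme, and the buffer lacks concentrated glycerol, an activator that appears to promote bidentate cysteamine binding at the iron. With dilute substrate, 55% glycerol should give around seven times the rate in plain buffer. Low percentages achieve little.

Remedy:

1. Omit BSA. Avoid sucrose and PEG-200, which also inhibit.
2. For 10 mL of final reaction, combine 6.88 mL of 80% (v/v) glycerol, 0.40 mL of 0.5 M HEPES at pH 8 and 0.50 mL of 1 M NaCl. Reserve the balance for water, enzyme and substrate, allowing for glycerol in the enzyme stock.
3. Dispense slowly, mix completely and equilibrate with air. Add fresh cysteamine last, and shake gently to offset slower oxygen transfer.
4. Dilute before injection and calibrate at each glycerol level, because altered ionization can distort the apparent gain.

Verification: This activation has not been widely replicated. Compare initial rates at 0, 40 and 55%, include wells without enzyme, and then use the best level across every plate.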